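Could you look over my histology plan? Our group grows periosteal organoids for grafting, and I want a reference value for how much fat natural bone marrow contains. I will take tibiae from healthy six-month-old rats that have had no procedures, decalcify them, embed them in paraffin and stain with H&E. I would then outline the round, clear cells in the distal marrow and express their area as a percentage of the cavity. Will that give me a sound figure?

Yes, H&E is enough for these bones. Appearance misleads in rat periosteal organoids grafted in Matrigel under nude mouse skin, where fat-like vacuoles stain negative for perilipin and Oil Red O. Your tibiae come from healthy animals that have had no procedures, so neither implanted gel nor fat necrosis is at issue. Count the smooth, rounded profiles with thin rims as adipocytes, leaving out vessels and tears. Sample the same distal region in each bone, divide adipocyte area by marrow area, and report the percentage as marrow fat.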